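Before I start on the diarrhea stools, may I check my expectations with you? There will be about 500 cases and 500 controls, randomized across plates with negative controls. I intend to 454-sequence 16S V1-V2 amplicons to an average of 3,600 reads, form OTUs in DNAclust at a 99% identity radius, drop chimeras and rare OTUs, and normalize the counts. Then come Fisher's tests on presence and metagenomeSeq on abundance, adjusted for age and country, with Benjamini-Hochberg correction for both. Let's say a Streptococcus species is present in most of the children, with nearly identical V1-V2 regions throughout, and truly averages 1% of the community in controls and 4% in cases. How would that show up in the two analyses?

I'll begin with the counts. At 3,600 reads, 1% is about 36 reads and 4% is about 144, so a typical carrier in either group is well above the detection limit.

I do wonder whether a 99% radius would scatter those reads among too many OTUs, since 454 makes homopolymer errors. Over roughly 300 bases, the radius allows about three differences from the cluster centre, while a quality-filtered read typically has roughly zero to two errors. With nearly identical V1-V2 sequences, most reads should join one or a few large OTUs, leaving a tail of small satellites. To hide the association, splitting would have to leave every OTU with only around a read per sample or less. Even if the main OTU kept just half, I would be comparing 18 reads with 72 across 500 children per group. Splitting should also affect both groups proportionally, preserving the ratio.

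Next I think about saturation of the presence test. With 18 to 36 reads expected, missing the organism is very unlikely, except in low-abundance carriers or shallow libraries. Those exceptions could give cases a modest excess of detections, but Fisher's test discards most of the information in this difference.

So I expect metagenomeSeq to show the main Streptococcus OTU or OTUs clearly enriched in cases, comfortably surviving Benjamini-Hochberg correction. The log2 fold change should be roughly 2, although skewed abundances, normalization and covariate adjustment will move the estimate. Fisher's test on the main OTU should show high prevalence in both groups, with little or no difference if carriage is similar. Some satellites may be significant for presence, because four times as many parent reads produce more error variants, and I would read those as the same organism. Your plan should detect this species as it stands.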